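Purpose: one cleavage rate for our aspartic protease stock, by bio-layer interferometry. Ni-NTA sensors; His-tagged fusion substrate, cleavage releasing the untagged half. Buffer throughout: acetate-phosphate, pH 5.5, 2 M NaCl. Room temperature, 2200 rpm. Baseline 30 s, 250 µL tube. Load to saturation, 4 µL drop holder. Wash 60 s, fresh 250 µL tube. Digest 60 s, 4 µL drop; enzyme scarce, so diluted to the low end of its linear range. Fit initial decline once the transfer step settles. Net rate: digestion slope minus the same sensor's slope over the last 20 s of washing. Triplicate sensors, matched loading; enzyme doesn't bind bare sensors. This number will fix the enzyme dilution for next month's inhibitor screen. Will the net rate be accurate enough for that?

So the instrument sees optical thickness at the tip, and that falls whether the enzyme clips off half a substrate or a whole substrate lets go of the nickel. At pH 5.5 the histidines are partly protonated, and you've loaded to saturation, so I'd expect some shedding. With the enzyme this dilute, that could rival cleavage.

Enzyme binding could mask the decline, but it doesn't stick to bare sensors, and little should accumulate on substrate at low concentration. Matched loading handles sensor differences, and waiting out the transfer removes the jump.

That leaves the subtraction, which assumes the background slope in the tube carries on unchanged in the drop. Would it? Shedding usually slows as weakly held molecules leave, so the earlier slope may overcorrect. Released protein also builds up about sixty times faster in 4 µL, and mixing differs, so rebinding could change.

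And the drop is exposed, shaking at 2200 rpm, with 2 M salt in it. Losing just 1% of its water adds 20 mM NaCl, while the tube barely changes. Evaporation can shift refractive index, temperature and the protein layer itself, and it continues after the transfer settles, so it would look like a slope. I can't tell you its size, or even the sign of the combined error, but nothing here shows it's small beside a deliberately weak cleavage signal. Triplicates would all share it, and you'd carry it into the screen's dilution.

So I wouldn't rely on that net rate yet. Run matched, loaded sensors through the identical sequence into a 4 µL drop of enzyme-free buffer, fit the same time window, and subtract that slope instead. It costs no enzyme, and you can set the dilution from the difference once it stands clear of the blanks' scatter.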